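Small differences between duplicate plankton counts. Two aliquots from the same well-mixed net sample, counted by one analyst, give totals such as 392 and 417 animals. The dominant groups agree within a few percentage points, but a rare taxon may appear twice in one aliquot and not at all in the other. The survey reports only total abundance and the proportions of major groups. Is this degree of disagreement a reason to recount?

No, that is normal sampling variation, and there is no need to recount. Even with perfect mixing and counting, the number of animals in an aliquot varies with a standard deviation of roughly the square root of the count, or about 20 in 400. The difference between two such counts has a standard deviation of about 28, so your gap of 25 is entirely ordinary.

The composition agrees too. With 400 animals per aliquot, a group making up half the sample will commonly differ by three or four percentage points between duplicates, and occasionally by seven. A taxon averaging one animal per aliquot will be missed about 37% of the time, so two against none is unremarkable and has no practical effect on what you report.

Add the two counts and divide by the combined fraction of the sample examined, then convert to abundance using the volume filtered. Take the group proportions from the pooled counts as well. With 809 animals, the 95% counting uncertainty on the total is about 7% either way, which is usually much smaller than the variation between replicate tows.

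As a bench rule for equal aliquots, query a pair when the difference exceeds twice the square root of their sum, about 57 here. Roughly one good pair in twenty will fail by chance, so count a third aliquot when that happens and pool all three unless you find an actual mistake. If failures are frequent, or the first aliquot is consistently higher, check for clumping, settling and inconsistent aliquot volumes.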